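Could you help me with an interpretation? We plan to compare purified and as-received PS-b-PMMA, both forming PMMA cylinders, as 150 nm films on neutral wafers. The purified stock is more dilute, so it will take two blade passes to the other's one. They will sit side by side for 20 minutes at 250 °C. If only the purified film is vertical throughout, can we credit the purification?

Unequal heating would be the usual objection, but annealing them together answers it.

Your samples also differ in how they are put together, and only one contains a buried interface. Where a pattern forms faster than material crosses such an interface, the two sides can organise independently and become stuck that way.

Your purified sample would probably start as two 75 nm films, whose upright cylinders then connect. Near this thickness, double coating alone can turn PMMA cylinders from random to vertical. You might thus credit a purification that does nothing.

So that result wouldn't settle it, because equal thickness does not make one coat and two equivalent, and the difference can survive your whole anneal. Adjust the concentrations and prepare each material both ways, as one 150 nm coat and as two of 75 nm. Add a lone 75 nm film to see what each layer favours, and examine cross-sections. Credit purification only for differences between films with the same coating history.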